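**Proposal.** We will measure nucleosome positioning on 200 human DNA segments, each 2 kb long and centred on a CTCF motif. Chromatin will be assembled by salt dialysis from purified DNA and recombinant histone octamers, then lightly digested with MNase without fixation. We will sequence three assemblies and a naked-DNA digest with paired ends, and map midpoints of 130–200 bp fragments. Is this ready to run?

**Review.** Assigning identity by size goes wrong when a mixture holds another species with similar dimensions. In native chromatin, bound CTCF probably accounts for some 122–137 bp fragments, which can exaggerate nucleosome signal over its motif. Laboratories differ on this, so it needs checking in cell-derived material.

That confusion requires the protein, however, and your assemblies contain only its recognition sequence. Histones are the only proteins available to protect the DNA.

Proceed with the 130–200 bp window as written. Compare midpoint profiles across the three assemblies and against the naked-DNA digest, and read reproducible, assembly-dependent peaks as preferred nucleosome positions, including any on the motif.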